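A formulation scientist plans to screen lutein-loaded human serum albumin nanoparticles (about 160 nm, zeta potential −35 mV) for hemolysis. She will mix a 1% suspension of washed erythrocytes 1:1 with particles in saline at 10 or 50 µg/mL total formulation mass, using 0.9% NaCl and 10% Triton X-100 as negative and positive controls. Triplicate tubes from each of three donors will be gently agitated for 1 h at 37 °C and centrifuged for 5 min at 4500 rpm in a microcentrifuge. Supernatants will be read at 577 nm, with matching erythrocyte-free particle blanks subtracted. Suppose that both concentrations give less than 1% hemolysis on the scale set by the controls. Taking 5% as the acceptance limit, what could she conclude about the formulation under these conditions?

A low supernatant absorbance indicates little lysis only if released hemoglobin stays in solution, so it is worth asking whether the particles could adsorb it and carry it into the pellet. A 1% cell suspension diluted 1:1 contains roughly 1.6 mg/mL hemoglobin, making 5% lysis about 80 µg/mL. Disguising that as less than 1% would require removing over 60 µg/mL with at most 50 µg/mL of particles, or 25 µg/mL if the stated concentration precedes mixing. The particles would have to bind more than their own mass and then sediment, yet 160 nm protein particles remain largely suspended after five minutes at roughly 2,000 g. Masking on that scale is implausible.

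Optical interference is also minor. Lutein absorbs mainly below about 520 nm, and the matched blanks correct for particle scattering at 577 nm. Any mismatch at these low concentrations should be small beside the 5% limit.

She could conclude that the formulation meets the acceptance criterion and is non-hemolytic at both tested concentrations, for washed erythrocytes from these donors over 1 h at 37 °C. The conclusion does not extend to higher doses, longer exposures or other aspects of blood compatibility.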